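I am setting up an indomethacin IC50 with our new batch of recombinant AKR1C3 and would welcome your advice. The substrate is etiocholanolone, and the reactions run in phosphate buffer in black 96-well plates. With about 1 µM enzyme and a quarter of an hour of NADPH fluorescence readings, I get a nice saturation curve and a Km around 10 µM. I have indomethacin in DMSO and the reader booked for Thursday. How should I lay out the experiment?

Book a GC-MS as well, and take your IC50 from the product. Your reaction is slow, and its slope will shrink further with subsaturating substrate and inhibitor. Indomethacin also dims NADPH fluorescence. Despite your good Km, enzyme-free wells may fade faster than inhibited ones, giving negative net rates. Separate NADPH calibrations would merely rescale them, and your enzyme is already too close to the expected low-micromolar IC50 to raise much.

Etiocholanolone gives a single diol product with essentially no background, so work as follows.

1. Mix triplicates of 1 µM enzyme, 12 µM NADPH and 0.1–100 µM indomethacin at pH 7.4. Include DMSO-matched uninhibited controls and inhibitor-containing blanks without enzyme.
2. Warm them for three minutes at 37 °C, then start with 7 µM substrate.
3. Stop each at about 1000 seconds with 200 µL cold acetonitrile, having checked beforehand that product still accumulates linearly then. Samples can wait at −20 °C.
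4. Spike in methyltestosterone as internal standard and centrifuge. Dilute the supernatant with 1 mL buffer, then extract into 5 mL tert-butyl methyl ether.
5. Evaporate the ether and derivatise in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) at 75 °C for 30 minutes.
6. Inject onto a nonpolar column, making sure the closely eluting substrate and diol resolve. Read product/internal-standard area ratios against a 1/x-weighted curve of authentic diol. Your quantification limit is a signal-to-noise ratio of 10.
7. Verify that blanks are free of diol, then compute v = [product]/time and activity = 100 × v/v₀, using the DMSO controls for v₀.
8. Fit activity = 100/[1 + ([I]/IC50)^h], letting the slope factor h vary.

If you later derive Ki, say which readout supplied Km, because the two can differ. The evidence does not cover more elaborate optical corrections. You can assess fluorescence yourself by reading Thursday's wells before stopping them.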